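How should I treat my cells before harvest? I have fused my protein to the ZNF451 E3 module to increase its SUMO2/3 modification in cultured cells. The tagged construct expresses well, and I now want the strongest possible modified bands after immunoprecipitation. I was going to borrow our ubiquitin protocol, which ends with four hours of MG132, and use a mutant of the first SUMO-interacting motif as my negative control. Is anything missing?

Drop the MG132. It is meant to protect conjugates, but it can reduce modification driven by this module. The probable reason is that SUMO2/3 piles up on other proteins, leaving less for a module that needs one SUMO to transfer and another on the back of the E2.

Also mutate both SUMO-interacting motifs. A single mutant can look dead in vitro and still work in cells.

Express for 24 to 48 hours, lyse cold with 20 mM N-ethylmaleimide, pull down the tag, and blot for the tag and SUMO2/3. Calculate R as SUMO2/3 signal divided by tag signal. Dividing by the R of a noncleavable linear target-SUMO2 standard approximates the modified fraction, although multiple SUMOs per molecule inflate it. Include the unfused protein, plus a well given 5 µM ML792 for four hours, where real conjugates should vanish.

The evidence on MG132 is thin and results vary between labs, so try one treated well beside a vehicle well. Bring the drug back only if it reproducibly improves your signal.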